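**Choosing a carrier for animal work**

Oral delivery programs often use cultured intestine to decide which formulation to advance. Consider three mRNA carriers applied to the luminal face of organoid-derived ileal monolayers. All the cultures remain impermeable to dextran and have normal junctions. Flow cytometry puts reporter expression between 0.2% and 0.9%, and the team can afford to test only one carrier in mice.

The apparent winner may merely be best at transfecting unpolarized cells stranded atop an intact barrier. Neither cytometry nor counting the uppermost cells excludes this possibility. Before ranking, locate every positive in orthogonal confocal sections, counting members of the junctional network separately from cells above it. Compare carriers by the percentage of integrated cells that express the reporter.

Intestinal epithelium also sheds cells, so overlying positives may represent real delivery. Consult undosed inserts, earlier time points and luminal washes before rejecting a carrier. Expression that begins within the sheet and later appears above it suggests entry followed by extrusion.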